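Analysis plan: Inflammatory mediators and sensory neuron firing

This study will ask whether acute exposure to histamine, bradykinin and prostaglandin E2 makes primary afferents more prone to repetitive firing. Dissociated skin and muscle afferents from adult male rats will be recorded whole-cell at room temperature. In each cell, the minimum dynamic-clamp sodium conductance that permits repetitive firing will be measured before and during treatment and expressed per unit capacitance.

A quick result from small putative nociceptors could wrongly suggest that the mediators do little to afferents. Their threshold declines by a third or less, whereas that of medium–large neurons declines by around half to two-thirds.

Both measurements will be made from −65 mV, with rheobase determined separately for each. The endpoint will be baseline minus treated threshold, because treated values can be zero. Cells firing repetitively without added conductance during treatment will be scored zero and retained. Small cells will be reported separately, and the primary analysis will use transiently spiking neurons exceeding 30 µm.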